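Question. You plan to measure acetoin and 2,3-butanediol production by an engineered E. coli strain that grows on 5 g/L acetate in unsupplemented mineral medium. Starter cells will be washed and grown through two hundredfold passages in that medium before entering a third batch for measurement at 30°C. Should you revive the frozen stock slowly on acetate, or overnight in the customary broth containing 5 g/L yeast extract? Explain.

Model answer. Growth inhibition by acetate is the familiar concern, but this strain grows at the stated concentration.

The broth introduces a second feedstock, which could generate product and obscure the intended substrate's contribution. Yeast extract does this in acetate production cultures, which is why defined medium with aspartate and vitamins is preferred for strains needing help.

However, the competing carbon must reach the measured culture. Even ignoring the wash, two hundredfold passages reduce 5 g/L to 0.5 mg/L before the final transfer. Reserves inside the starter cells are likewise diluted by growth, leaving acetate as effectively the sole source.

Revive the stock in the customary broth for quicker recovery, then passage and measure as planned.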